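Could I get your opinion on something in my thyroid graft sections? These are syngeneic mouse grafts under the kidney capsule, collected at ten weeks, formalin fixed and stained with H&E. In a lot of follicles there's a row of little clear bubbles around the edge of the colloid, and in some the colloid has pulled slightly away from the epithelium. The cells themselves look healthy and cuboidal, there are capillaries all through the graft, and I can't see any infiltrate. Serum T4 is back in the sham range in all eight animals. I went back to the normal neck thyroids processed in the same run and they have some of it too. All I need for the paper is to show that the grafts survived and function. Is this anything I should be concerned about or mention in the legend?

No, there's nothing to be concerned about. The bubbles are peripheral colloid vacuoles, often called scalloping or resorption vacuoles. They are traditionally associated with active follicles, although fixation contributes to their appearance. The gap between colloid and epithelium is ordinary shrinkage from fixation and processing. Finding the same features in normal thyroids from that run is the control you need.

Healthy cuboidal epithelium, colloid-filled follicles and capillaries show that the grafts survived, and sham-range T4 in all eight supports function, provided the native thyroid was fully removed or ablated. I'd rest the claim on those findings and wouldn't offer the vacuoles as evidence of activity.

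You needn't mention either feature, but if they're conspicuous in your chosen panel, you could write: "Peripheral colloid vacuoles and slight colloid retraction were also present in normal thyroid processed in parallel." Show the graft beside a normal thyroid at the same magnification, with a little kidney in the frame to establish the site, and go ahead with the figure.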